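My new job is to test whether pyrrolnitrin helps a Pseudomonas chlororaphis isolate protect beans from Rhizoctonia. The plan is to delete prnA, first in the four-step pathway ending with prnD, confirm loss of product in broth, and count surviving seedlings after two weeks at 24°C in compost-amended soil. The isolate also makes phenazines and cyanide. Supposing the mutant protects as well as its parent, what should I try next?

Moving on to phenazines is tempting. But I would have removed just one part, and survival cannot tell me whether something had filled the vacancy. If it had, a working contributor would look like a bystander. I remember that a protein motif can seem irrelevant to partner association once an added nuclear import signal rescues its deletion, possibly because the newcomer also does the binding.

My mutant would keep three enzymes, surrounded by organisms that might leak an intermediate. I could credit phenazines with pyrrolnitrin's work. In P. protegens, cells lacking the early gene phlD finish the antibiotic DAPG from supplied phloroglucinol, even without the activator GacA, whereas deleting downstream phlA stops them. Whether pyrrolnitrin intermediates are available in my soil is unknown.

An early deletion and a clean broth extract would therefore leave the product's role open. Next I should delete prnD in frame in the same parent and compare all three strains in soil. I should also feed them an intermediate, or wild-type extract diluted until inactive alone, and measure inhibition and pyrrolnitrin against unfed and cell-free controls. If feeding rescues prnA but not prnD, and only the prnD mutant protects less, I will treat outside supply as probable and complement prnD to check.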